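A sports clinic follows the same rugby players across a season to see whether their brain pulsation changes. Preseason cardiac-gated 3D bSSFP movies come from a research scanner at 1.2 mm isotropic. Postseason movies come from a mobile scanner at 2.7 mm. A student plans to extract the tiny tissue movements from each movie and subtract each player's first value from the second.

**1. Would an increase measured by phase-based optical flow show that the players' brains had changed?**

It would not, because voxels coarser than around 1.8 mm can raise the estimate by themselves. Using players as their own controls cannot cancel a bias confined to the second visit. Nor does equalizing matrix size and physical smoothing ensure comparability.

**2. Why might larger voxels fail to average the movement down?**

The algorithm chooses displacement u to minimize Σ W·A²(∇φ·u − Δφ)², where W is a Gaussian window and A and φ are the local amplitude and phase of filtered intensity images. Brightness variation in mixed tissue and fluid can enter the temporal change Δφ and be interpreted as motion. Any given error in voxels is also 2.25 times larger in millimetres at follow-up. These explanations are unproven, and the bias has no established size.

**3. What should the student do?**

She should repeat the follow-up on the original scanner at 1.2 mm with unchanged processing. Failing that, she should measure volunteers twice on each setup and compare the setup difference with repeat variability before attributing anything to rugby.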